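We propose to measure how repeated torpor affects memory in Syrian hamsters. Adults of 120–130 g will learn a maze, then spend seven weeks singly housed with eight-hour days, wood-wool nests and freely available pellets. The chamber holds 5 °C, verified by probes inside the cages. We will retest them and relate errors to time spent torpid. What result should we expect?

Reviewer's comment: The usual worry is that the cages will be too warm, but the probes settle that. My concern is that the design supplies some of the conditions for a response while sparing the animals the hardship that makes it necessary. Capacities tested that way are underestimated. Arabidopsis seedlings mildly short of the hormone auxin show a similar pattern, for unknown reasons: their roots look nearly normal on flat plates in steady light, but falter on upright plates moved from darkness into light.

Here the undemanding condition is the pellet supply. Expect little or no torpor by week seven, and preserved memory that could be misread as resistance to its effects.

Fed Syrian hamsters take roughly three months to hibernate, and food shortage cuts that to about one. Obtain approval for restriction, keep three weeks of cold with normal feeding, and confirm weights of 115–135 g. Remove hoards, then provide 10 g, 5 g and thereafter 3 g daily. Torpor should begin around day 31. Log core temperatures, check breathing daily, and include underfed controls kept warm, since hunger could itself alter maze performance.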